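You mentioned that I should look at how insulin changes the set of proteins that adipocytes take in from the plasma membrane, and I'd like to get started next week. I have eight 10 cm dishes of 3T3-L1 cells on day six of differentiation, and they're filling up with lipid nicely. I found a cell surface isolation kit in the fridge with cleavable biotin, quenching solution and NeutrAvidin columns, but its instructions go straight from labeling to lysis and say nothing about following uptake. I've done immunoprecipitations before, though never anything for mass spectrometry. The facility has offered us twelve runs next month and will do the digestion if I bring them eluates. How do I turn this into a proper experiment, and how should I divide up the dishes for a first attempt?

Add two steps between labeling and lysis: warm the cells to allow uptake, then strip the remaining surface biotin. Any that survives will look like uptake.

I'd use these eight dishes for a blot pilot at days 10 to 12, with two each for total surface (cold, unstripped), background (cold, stripped), basal uptake and insulin uptake.

1. Serum starve for 2 to 3 hours, chill and wash gently with PBS, as adipocytes lift easily.
2. Label with fresh biotin reagent at 0.5 mg/mL for 30 minutes on ice, then quench.
3. Warm the uptake dishes to 37 °C for 15 minutes, with or without 100 nM insulin. Both then start from the same labeled pool.
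4. Chill and strip three times for 10 minutes with fresh 100 mM MesNa at pH 8.6, then quench with 20 mM iodoacetamide. Order both now.
5. Lyse without reducing agent, spin, avoid the fat layer and load equal protein onto NeutrAvidin.
6. Wash stringently, finish without detergent and elute with 50 mM DTT in a buffer the facility approves.

Stripping and uptake vary between labs, so measure both by blotting for transferrin receptor. Aim for at least 98% stripping and uptake clearly above background. If the remainder could swamp slowly internalized proteins, try masking it on intact cells after step 4 with 25 to 50 µg/mL free streptavidin for 30 minutes on ice. Wash thoroughly, or leftover streptavidin will mask internalized biotin at lysis. This may not help in adipocytes, so check that background falls while uptake is preserved.

Spend the twelve runs on those four conditions from three independent differentiations, and start those cultures now. Subtract the identically processed background from the uptake samples peptide by peptide. Check your biotin supply too, since each dish needs about 2 mg.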